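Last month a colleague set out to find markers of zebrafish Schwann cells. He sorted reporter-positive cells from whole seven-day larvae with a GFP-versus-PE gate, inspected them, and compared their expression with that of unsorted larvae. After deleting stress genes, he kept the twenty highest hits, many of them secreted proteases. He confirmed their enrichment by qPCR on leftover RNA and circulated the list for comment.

The list does not yet show that these genes are expressed in Schwann cells. If the proteases include elastase, trypsin and chymotrypsinogen, co-sorted pancreas is the likelier source. Autofluorescent or weakly reporter-positive digestive cells can survive both of his fluorescence checks. Their abundant, organ-exclusive transcripts rise well clear of background, while modest Schwann cell transcripts give compressed ratios. His qPCR measured the same mixture again.

He should annotate the hits by organ, then flag the pancreatic group and anything tracking it between replicates. Next he should find established markers such as mbpa and mpz in the full ranking. Their positions show how deep to look, which could be far beyond twenty. Candidates across that range need in situ hybridization in intact larvae, and he should expect only some to prove specific. The deleted genes also deserve a second look, because a real marker can resemble a stress gene.

For future sorts, removing the viscera is a sensible but unproven precaution. He can judge it by whether enzyme enrichment falls.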